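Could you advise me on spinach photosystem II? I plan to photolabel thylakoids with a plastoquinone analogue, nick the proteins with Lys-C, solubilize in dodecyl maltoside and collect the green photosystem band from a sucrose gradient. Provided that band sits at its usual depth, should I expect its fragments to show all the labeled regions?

You are purifying after cutting, so each piece is recovered only if it stays attached. Steps like that can remove one class of material wholesale. Large bundles of the protein vimentin, for instance, scarcely appear on electron microscope grids, probably because they fail to stick or are rinsed away.

Your green band reports where the chlorophyll went. A colorless labeled piece could leave, and you would score its region as unlabeled.

I can only suspect this for your complex, but digested ryanodine receptor can sediment normally despite shedding a big, heavily labeled fragment, probably because of detergent. Label with and without excess competitor, and run all fractions and the pellet on gels. Identify competable bands by sequencing, including those near the top, where labeled contaminants may run. Before drawing your map, compare with labeled, purified photosystem digested and loaded whole.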